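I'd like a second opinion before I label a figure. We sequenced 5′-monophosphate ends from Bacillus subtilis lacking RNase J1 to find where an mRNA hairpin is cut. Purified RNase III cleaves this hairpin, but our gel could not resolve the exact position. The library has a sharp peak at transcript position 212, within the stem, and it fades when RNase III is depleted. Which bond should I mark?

Mark the bond between 211 and 212. Peaks in this strain need correcting when the cut leaves a 5′-hydroxyl, as EndoA and the glmS ribozyme do. Those products become ligatable after an unidentified activity removes two nucleotides, so they appear 2 nt downstream. Your hairpin is cut by RNase III, which leaves a 5′-monophosphate that accepts the adapter directly. Check as usual that the loss on depletion holds after normalizing to local RNA abundance, then report 212 as the first nucleotide of the downstream product.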